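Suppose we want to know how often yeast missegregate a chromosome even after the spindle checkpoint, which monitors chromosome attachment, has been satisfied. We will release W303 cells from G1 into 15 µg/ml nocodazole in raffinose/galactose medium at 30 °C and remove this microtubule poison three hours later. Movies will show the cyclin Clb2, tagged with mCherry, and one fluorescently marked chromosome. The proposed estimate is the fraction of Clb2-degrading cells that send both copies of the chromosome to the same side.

Start with what produces a falling trace. Clb2 disappears when the enzyme APC/C marks it for destruction. Degrading cells therefore comprise S cells that start after their checkpoint signal clears and P cells that start while it persists. If their error rates are s and p, the proposed estimate is

(S × s + P × p) / (S + P).

We want s, which this approximates only if P is small or the two rates are similar. Yet in W303 under this protocol, over half of the cells that fully degrade Clb2 begin while the checkpoint protein Mad2 is still in foci, the usual sign of unattached chromosomes. We cannot assume that their error rate matches the others', so we must identify them individually.

1. Both signals must come from one cell, so add Mad2-GFP, keeping the chromosome marker in a third color. Film from G1 through washout and division, with drug-free cells alongside.
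2. We need a starting time, so subtract background from each Clb2 trace, smooth it and find where the sustained decline begins. Count arrested cells and partial degraders separately.
3. Foci can lie at any depth, so collect 11 Mad2 planes, 0.3 µm apart, then deconvolve and maximum-project them.
4. Even one focus matters, so apply a Laplacian-of-Gaussian spot filter and keep each cell's maximum, M, in every frame.
5. Cells differ in brightness, so call Mad2 localized when M at onset exceeds 1.1 times that cell's highest M during the first 20 minutes, in G1. Repeat with neighboring thresholds and frames.
6. Estimate s from full degraders without localized Mad2, and report p separately.

A student asks, "How much can I trust that split, and what if it doesn't hold up?"

It is usable when foci appear during arrest, drug-free cells score negative at onset and small scoring changes preserve the result. It does not show attachment directly, since lingering or unrelated spots could inflate P. If the controls score positive or the result flips, recalibrate or add a marker for kinetochores, the chromosomes' attachment sites, and rescore before calculating either rate.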